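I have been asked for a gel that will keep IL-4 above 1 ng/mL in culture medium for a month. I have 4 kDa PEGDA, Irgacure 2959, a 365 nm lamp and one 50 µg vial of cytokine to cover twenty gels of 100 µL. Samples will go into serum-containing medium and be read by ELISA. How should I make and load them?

Stirring everything together would give 25 µg/mL, which means very little protein in the middle of a vigorous reaction. If side reactions claim a limited mass of whatever is nearby, a generous load barely notices and a sparse one disappears. Rehearsing with something cheap and concentrated would therefore tell me nothing.

Here the attackers are probably initiator radicals, altering the cytokine or fastening it to the network. Whatever the mechanism, IL-4 cured in at this level gives under 2% detectable release, although lysozyme at 10 mg/mL comes out completely. I would spend the vial and then probably blame the mesh.

So the protein goes in last. I will cure 10% PEGDA with 0.5% Irgacure for ten minutes without oxygen, including 5% 3-sulfopropyl acrylate (SPAK) so that negative charges hold back the positive IL-4. With little or no SPAK, release would fade before my month is up. Each gel gets five days in 5 mL PBS at 37 °C, sterilisation and three rinses, then 24 hours at 37 °C in 500 µL of 2 µg/mL IL-4. That takes just 20 µg altogether. I will assay the leftover soak against a gel-free tube to find uptake, and check every collection against the 1 ng/mL target.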